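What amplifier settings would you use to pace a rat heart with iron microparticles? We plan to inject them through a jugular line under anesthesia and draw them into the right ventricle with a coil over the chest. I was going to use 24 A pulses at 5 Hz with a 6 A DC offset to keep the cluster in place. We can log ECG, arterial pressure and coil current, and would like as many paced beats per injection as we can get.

Set the offset to zero once you start pacing. In rats at 5 Hz, a steady current one-quarter of the pulse size cuts capture by roughly 90% or more. Shrinking the gaps to 40 ms does the same. The iron is still there, since changing to short pulses from zero brings capture with no further injection. The particles may need to loosen and hit the wall again, or the tissue may need a rest from the load, but neither explanation is established.

Start by giving 15 mg of 7.6 µm particles intravenously. Collect them under steady current for 30–60 seconds at about 0.2 T and 42 T/m. The amperage that provides this depends on your coil and how far it sits from the heart.

Then change to square pulses with 40 ms on and 160 ms off. Those timings work, though they aren't known to be the best. Sines and ramps do much worse, on limited evidence from isolated hearts.

Look at the measured current to make sure it really falls to zero, and use a low-coercivity core so that the field vanishes too. Edges of about 20 ms are fine. Count synchronized beats on the pressure channel, as the pulses will distort your ECG.

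Most rats give only 4–20 seconds of capture. Washout is the likely reason it fades, although tissue adaptation hasn't been excluded.

If you're tempted by a smaller offset, its effect is unknown. Count beats with it, then switch to the short, zero-offset pulses on the same injection. Better capture means the offset should go. No capture with either means you should check particle load, magnet position and field. Anything else is inconclusive, because fading works against whichever runs second, and calls for separate, freshly loaded rats.

Until such a comparison favors an offset, run without one and put up with the washout.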